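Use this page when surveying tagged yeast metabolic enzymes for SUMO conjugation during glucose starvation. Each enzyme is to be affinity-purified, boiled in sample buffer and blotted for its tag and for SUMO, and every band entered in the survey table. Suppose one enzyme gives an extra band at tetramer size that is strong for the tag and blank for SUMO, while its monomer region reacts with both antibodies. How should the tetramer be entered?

Enter it as undetermined until you have taken it apart. SDS-resistant oligomers of two related kinases, fly Fused and mouse Ulk3, carry SUMO that antibodies fail to recognize in the assembled state. It is not established how far this extends to unrelated proteins, so test your enzyme as follows.

1. Do not rely on the usual controls. The tag signal proves transfer and the monomer signal proves that the SUMO antibody works, but neither proves that SUMO would be accessible within the tetramer.
2. Run the purified enzyme on an SDS gel and slice out the tetramer, with the size ladder as your guide. Treating the whole preparation would send released subunits to the same position as the existing monomers, whose SUMO would confuse the answer.
3. Recover the protein from the slice by electroelution and concentrate it, so that it can be treated and rerun.
4. Give it a prolonged incubation in 2× SDS loading buffer, beginning with 4 to 8 days at −18°C. Everything depends on obtaining monomers, since assembly is what hides the epitope. These conditions work for the Fused dimer, which seems to withstand a five-minute boil, and they are a starting point for a yeast enzyme.
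5. Blot matching amounts of isolated tetramer next to each other, one intact and one incubated, for both SUMO and the tag. The tag supplies the measure of protein in each lane.
6. Read the tag blot first. It must show tetramer in the intact sample and monomer in the incubated one. Without that change the comparison is void, and the entry stays undetermined.
7. Divide SUMO signal by tag signal for each lane. A larger value after dissociation means that the intact band understated its SUMO. Complete the table with the result from the freed subunits.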